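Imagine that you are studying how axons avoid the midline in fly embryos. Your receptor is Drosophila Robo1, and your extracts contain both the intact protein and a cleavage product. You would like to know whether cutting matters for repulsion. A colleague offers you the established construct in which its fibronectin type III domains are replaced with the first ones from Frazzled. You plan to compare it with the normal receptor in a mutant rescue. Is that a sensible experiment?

Yes, it is. Think about when borrowing this construct's design gets people into trouble. That happens when they carry it over to the paralog Robo3. In cultured cells, Robo3 with those Frazzled domains is still cut, and it no longer detectably binds RPTP69d, a partner that increases its presence at the surface. Someone working on Robo3 has to find the cleavage region directly and screen new mutants for both resistance and binding.

But which receptor do you have? You have Robo1, the very protein that this replacement makes uncleavable. You are assuming nothing about a relative, so you have no reason to start a mapping project.

Accept the plasmid and go ahead. Put the normal and swapped transgenes at the same landing site, under the same driver, in the robo1 mutant background. Make the routine checks that expression and localization are comparable and that the cleavage product is depleted. Then score inappropriate midline crossing, blind to genotype. If the normal receptor rescues and the swapped one does not, you have support for a role of cleavage in repulsion.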